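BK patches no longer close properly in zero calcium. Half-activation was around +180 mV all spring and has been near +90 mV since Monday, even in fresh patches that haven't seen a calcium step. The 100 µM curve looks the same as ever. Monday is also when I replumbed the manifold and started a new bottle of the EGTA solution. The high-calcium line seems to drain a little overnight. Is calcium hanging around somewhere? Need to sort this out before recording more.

Probably, and I'd suspect the new bottle first. A midpoint of +90 mV suggests low micromolar calcium, about what unbuffered saline contains. Millimolar EGTA would easily absorb a trickle of 100 µM calcium, so a leak alone is less likely.

Make fresh zero-calcium solution with 5 mM EGTA, using a different stock and setting the pH last. With the manifold disconnected and the chamber rinsed, test one patch in fresh solution and then Monday's, both added by hand. Finally, run the fresh solution through the manifold.

1. If only Monday's bottle gives +90 mV, discard it. Look for missing or undissolved EGTA, a dilution error or low pH, which sharply weakens calcium binding.
2. If only the manifold gives +90 mV, look for swapped lines or a calcium stream reaching the patch unmixed. Clamp the high-calcium line, flush and retest. Dye in that reservoir will show where it goes.
3. If everything gives +90 mV, try fresh water, salts and cells. A voltage offset is unlikely with the 100 µM curve unchanged.

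Fix the draining line either way by reseating its tubing or replacing the valve, and mark the level overnight. Resume once two or three patches return to +180 mV after a calcium step, and set aside the low-calcium data collected since Monday.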